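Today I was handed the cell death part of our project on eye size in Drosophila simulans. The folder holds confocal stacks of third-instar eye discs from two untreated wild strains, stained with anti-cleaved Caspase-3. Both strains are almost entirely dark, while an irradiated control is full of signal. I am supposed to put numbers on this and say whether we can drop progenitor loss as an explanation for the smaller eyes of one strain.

What catches my attention is that the only bright sample is the one in which we caused the death. In D. melanogaster eye discs, this antibody can detect induced apoptosis and still leave normal tissue nearly blank. The irradiated slide tells me that the procedure worked, but I cannot infer sensitivity to baseline death from it. Scoring more discs would only repeat any bias.

I need a second marker before dropping the idea. Anti-cleaved Dcp-1 may expose dying progenitors just ahead of the furrow. Support is limited even in melanogaster, where labs get conflicting results for unexplained reasons, so I must check it in our species.

First, I will split siblings from each strain between Caspase-3 and Dcp-1 (Cell Signaling, Asp216, initially 1:200). Both are rabbit antibodies, so they need separate tubes processed together. Irradiated discs will show whether each stain works.

Next, I will find the furrow with phalloidin, take confocal stacks and inspect the strip immediately in front of it. On maximum projections I will outline only the anterior eye field, because the rest of the disc would dilute a narrow band.

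Then I will pick a threshold that captures labeled cells and keep it, along with the microscope settings, fixed across the series. Each disc's index will be its Dcp-1-positive pixels within the outline divided by all pixels within the outline. That gives me labeled area, which I cannot convert to cells lost per hour.

Any signal needs a specificity check. If we can get the tools in simulans, knocking down *reaper*, *hid* and *grim* together in progenitors should bring it near zero. Otherwise I will state that this remains untested.

Finally, I will report marker, position and index by strain. If both stains stay dark, I will write that we detected little apoptosis with either under these conditions, which still does not exclude progenitor loss.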